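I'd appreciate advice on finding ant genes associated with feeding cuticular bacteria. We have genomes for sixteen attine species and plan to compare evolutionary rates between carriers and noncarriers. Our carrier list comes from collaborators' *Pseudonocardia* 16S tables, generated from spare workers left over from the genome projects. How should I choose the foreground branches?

Tables like these often come from grinding up whole workers out of long-maintained colonies. That can mislabel branches twice over: gut *Pseudonocardia* closely resembles the cuticular kind, and captive cuticles can gain bacteria missing in nature. Faithful retention by *Acromyrmex* offers no guarantee for your other genera.

Ask your collaborators what tissue they extracted and when it was preserved. Choose foreground species whose wild cuticles are repeatedly positive, and background species whose wild cuticles are negative after adequate sampling. Leave species known only from captive or whole workers unassigned until dissected field samples settle them.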